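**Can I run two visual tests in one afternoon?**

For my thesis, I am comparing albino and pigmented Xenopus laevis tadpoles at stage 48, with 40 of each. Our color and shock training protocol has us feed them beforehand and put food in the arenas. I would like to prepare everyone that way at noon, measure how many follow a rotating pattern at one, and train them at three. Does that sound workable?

Put the tests on different days, because they need opposite preparations. Your noon meal suits learning, but it is likely to leave many tadpoles too inactive to show a direction at one. You would then have to count them as failures, making their vision look worse than it is, or lose them from the analysis.

Instead, finish feeding by one on Monday and transfer both strains to fresh, food-free medium. Offer nothing that evening or the next morning. Run the pattern test at one on Tuesday, still without food, and score both rotation directions. Note how many of each strain stay still, so that you do not mistake a difference in activity for a difference in sight.

Feed them as soon as you finish and train on Thursday, with food beforehand and in the arenas as your protocol says.

The 24-hour fast comes from hands-on practice, and the two-day recovery is only a reasonable guess. Rehearse with a few of each strain to see that they swim readily and remain in good condition.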